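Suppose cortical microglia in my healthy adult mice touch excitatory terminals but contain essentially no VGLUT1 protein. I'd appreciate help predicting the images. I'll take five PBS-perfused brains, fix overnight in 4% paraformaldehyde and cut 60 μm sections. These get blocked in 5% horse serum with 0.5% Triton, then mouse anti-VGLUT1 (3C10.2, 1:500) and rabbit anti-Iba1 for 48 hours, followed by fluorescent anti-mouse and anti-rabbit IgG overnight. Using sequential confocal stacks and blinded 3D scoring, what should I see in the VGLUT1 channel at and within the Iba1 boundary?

You should see dense, fine VGLUT1 puncta throughout the neuropil, some abutting Iba1-positive processes, with the microglial interior essentially dark.

Could something else light up that interior? With a mouse primary, the anti-mouse secondary can also detect endogenous IgG. For that to matter, there would need to be substantial IgG in the tissue, but an intact blood–brain barrier keeps it low and perfusion clears most of the blood. Fixation and serum blocking also limit Fc receptor binding. Any residue should be mainly vascular or faint and diffuse, unlike the bright puncta from such an abundant vesicle protein.

The plain prediction therefore holds. Expect frequent contacts at the Iba1 boundary, with some puncta partly overlapping thin processes because confocal axial resolution is only roughly 0.5–0.8 μm. In orthogonal views these will sit at the edge, and your 3D scoring should find few or no VGLUT1 puncta fully enclosed within somata or thicker processes.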